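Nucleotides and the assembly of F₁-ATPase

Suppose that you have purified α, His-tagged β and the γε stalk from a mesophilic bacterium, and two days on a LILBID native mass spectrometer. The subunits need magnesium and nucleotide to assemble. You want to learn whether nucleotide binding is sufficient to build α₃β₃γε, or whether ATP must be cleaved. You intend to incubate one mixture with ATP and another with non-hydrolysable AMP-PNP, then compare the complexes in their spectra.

A single analogue cannot settle this question. Reconstituted Acetobacterium woodii F₁ gives nothing heavier than α₂β₂γε in native spectra with AMP-PNP, which appears to implicate hydrolysis. Yet ADP and ATPγS give complete rings, as ATP does. AMP-PNP might obstruct the third pair, or its rings might break during measurement. Neither explanation is established. The pattern comes from one set of conditions and findings differ among laboratories, so test your own enzyme as follows.

1. Prepare parallel wild-type mixtures with ATP, ADP, ATPγS, AMP-PNP and no nucleotide. Combine α, β and γε at 3:3:1 with 2 mM MgCl₂ and, where included, 2 mM nucleotide. Incubate for one hour at 4 °C. Give any mutant its own sample.

2. Maintain each mixture's nucleotide and magnesium in all measurement and column buffers. Diluting ATP and magnesium improves peak sharpness at the expense of complex stability.

3. Use identical, gentle desorption settings throughout. Even medium settings remove ε.

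4. Calculate masses for γε with one, two and three αβ pairs, accounting for tags, charge states and ε loss. For A. woodii, two pairs give about 270 kDa and three about 378 kDa. Assign each sample's largest complex, since dimers alone do not demonstrate a ring.

5. Look for missing species in solution. Weakened dimers can almost disappear from spectra while surviving size-exclusion chromatography. The column is therefore worth trying for missing rings too, provided it preserves the ATP control's rings and separates them from two-pair complexes.

6. If function matters, compare activity with cell-assembled enzyme. Expect reconstituted A. woodii material to be roughly a hundredfold less active, without correction for incomplete assembly.

When the ATP control lacks rings, correct the preparation or settings before interpreting anything. When a test sample alone lacks them, withhold any claim of blocked assembly until it is confirmed in solution. When ADP gives complete rings, conclude that assembly does not require ATP hydrolysis, whatever AMP-PNP shows.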